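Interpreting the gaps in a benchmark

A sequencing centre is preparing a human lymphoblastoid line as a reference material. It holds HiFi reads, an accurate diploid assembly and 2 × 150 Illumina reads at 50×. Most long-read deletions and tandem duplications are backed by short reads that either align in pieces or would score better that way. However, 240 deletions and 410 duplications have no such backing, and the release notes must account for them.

Support requires both a junction that differs from the reference and reads that capture it correctly. Attributing every gap to identical repeats overlooks the second requirement. About three quarters of unsupported duplications can be expected to have distinguishable junctions, with something like a tenth of the usual clean coverage. Repeat identity explains more deletions, but far from all.

First, reconstruct the alleles. Select variants at least 4 kb apart, partition the long reads by allele and build a consensus with 2 kb flanks. Demand a single structural variant of the expected size, at least three closely matching spanning reads and no residual variants on the haplotype. A faulty consensus creates false novelty and makes correct reads appear wrong.

Second, align every 150-base breakpoint-crossing window to the local reference and to a version containing only the variant. Calculate expected support:

ES = windows scoring better on the edited reference / all windows tested.

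Third, map the actual short reads to the alleles and count those crossing a breakpoint with no mismatch or indel. Ordinary depth is misleading because it admits noisy reads and other repeat copies. A heterozygous junction should receive about 25 reads before errors, so supported variants provide the realistic standard.

Fourth, cross-tabulate the measures and report class fractions for each variant type. ES below 0.3 denotes an uninformative junction. ES of at least 0.5 with fewer than five clean reads suggests poor sequencing. A locus can suffer both problems. Where both values are high, investigate alignment and caller thresholds, since ES credits even tiny gains.

Finally, simulate reads of equal length and depth from the assembly. If sequencing is responsible, nearly all variants still unsupported should have low ES.

These expectations rest on limited human evidence from isolated, cleanly assembled loci, and may shift with complex regions, species or chemistry. The counts cannot separate dropout, base errors and mismapping, or demonstrate GC bias.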